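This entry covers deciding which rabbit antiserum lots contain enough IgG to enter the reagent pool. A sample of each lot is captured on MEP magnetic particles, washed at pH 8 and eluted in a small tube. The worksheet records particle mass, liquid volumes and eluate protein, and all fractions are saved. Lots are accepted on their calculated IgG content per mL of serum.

1. Set every elution to 20 mg/mL particles. Denser suspensions retain more antibody, so unequal concentrations can make equivalent lots look different.
2. Mix for ten minutes in 0.5 M total acetate at pH 4. This should free around three quarters of the bound IgG. The customary 50 mM may free less than a fifth, causing good lots to fail, and extra acidity is unlikely to compensate.
3. Assay IgG specifically and examine albumin by SDS-PAGE. Strong acetate lowers purity, so total protein flatters a lot.
4. Calculate release as eluted IgG/(feed IgG − unbound IgG − wash IgG). This separates poor serum from poor elution.
5. Verify the buffer locally, because findings differ between laboratories. Run aliquots across 0.05–1 M acetate at the working particle concentration and load, then adopt the lowest strength meeting your recovery target. Near 1 M, expect dirtier eluates that may precipitate after freezing and thawing.
6. Before rejecting a lot, elute again and compare the summed IgG with the feed assay. The missing antibody may still be on the particles.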